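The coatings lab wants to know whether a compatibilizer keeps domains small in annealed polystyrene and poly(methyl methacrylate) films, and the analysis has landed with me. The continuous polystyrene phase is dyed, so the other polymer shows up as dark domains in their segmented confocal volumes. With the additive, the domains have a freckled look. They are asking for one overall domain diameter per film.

Those freckles worry me. If they are polystyrene droplets engulfed during annealing, a distance map will treat them as domain edges, cutting inscribed diameters by about half where they sit centrally. I could end up crediting the additive with a refinement it never produced. For every film, I will duplicate the mask, merge bright components that are completely enclosed in 3D into the surrounding dark domain, and calculate mean local thickness again. Since that remedy is unproven here, I will also measure freckled and clear domains edge to edge by hand before trusting any difference.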